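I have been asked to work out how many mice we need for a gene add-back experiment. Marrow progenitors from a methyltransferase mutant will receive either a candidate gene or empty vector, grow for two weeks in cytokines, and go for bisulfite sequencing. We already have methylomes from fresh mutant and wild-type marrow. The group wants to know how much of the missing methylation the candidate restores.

My first question is whether this mutant still has working DNMT3A. Dnmt3b-null cells do, and so do R878H heterozygotes. Such cells regain some methylation on empty vector alone, probably because cytokine culture keeps DNMT3A abundant. If I plan around the whole fresh gap, I will order too few mice. Only for Dnmt3a-null cells would I expect a nearly flat control.

I'll fix the regions from the fresh data, call the mutant and wild-type means M and W, and predict the control as C = M + f(W − M). Here f is the share of the gap that culture closes. The evidence for this rise is limited, so I want a full-length empty-vector pilot to estimate it. Failing that, I'll guess 0.25 to 0.5 and budget for 0.5.

My largest likely effect is then W − C. At constant variance, sample size scales by 1/(1 − f)², so I may need four times the mice.

I'll include wild-type DNMT3A as a positive control and report (treated − C)/(W − C), taking C from empty-vector cells harvested the same day.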